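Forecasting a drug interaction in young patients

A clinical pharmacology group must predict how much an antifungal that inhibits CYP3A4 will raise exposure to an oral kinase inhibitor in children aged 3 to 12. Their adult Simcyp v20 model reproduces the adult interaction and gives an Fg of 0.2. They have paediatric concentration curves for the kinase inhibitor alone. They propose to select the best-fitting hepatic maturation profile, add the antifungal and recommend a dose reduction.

The forecast depends on how baseline metabolism is divided between gut and liver. Fully blocking the gut raises exposure fivefold if the fraction escaping it, Fg, is 0.2, but tenfold if it is 0.1. A model can match baseline AUC with the wrong division and then recommend the wrong reduction.

Switching hepatic profiles cannot settle this, because in v20 the switch also changes the intestine. Salem, which rises to adult levels, is paired with a maturing gut. Upreti, which exceeds adult levels in early childhood, is paired with no gut ontogeny. The intestinal curve must therefore be set deliberately and tested before the antifungal is added.

1. Select each hepatic profile and note the intestinal CYP3A4 parameters. Recheck the pairings in other software versions.
2. Build six baseline models by crossing both livers with maturing, flat and Upreti gut curves. Create the last by copying the hepatic parameters into the intestine. Hold CYP3A5 ontogeny constant.
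3. Export abundance in each organ, Fg and clearance by age. Confirm that extra enzyme in either organ lowers AUC.
4. Compute FE = predicted/observed for AUC, Cmax and trough. With sparse sampling, read predicted Cmax at the observed peak time.
5. Summarise bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). The latter is acceptable up to 2 and good up to 1.25.
6. Regress FE on age, and carry forward the combination with small errors and a slope close to zero.

If the preferred liver depends on the gut curve, state that these data cannot identify hepatic maturation. Simulate the interaction under each adequate combination and report the range.

Using Upreti for both organs is only a candidate. Its support is narrow, experience elsewhere is mixed, and intestinal mRNA and protein evidence disagree. Check it against the children's curves, including troughs, and remember that a better fit does not prove the biology.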